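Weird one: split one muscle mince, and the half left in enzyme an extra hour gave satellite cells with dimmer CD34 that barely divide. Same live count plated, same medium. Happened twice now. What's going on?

Most likely the extra hour is overdigesting them. Digestion activates the stress kinases p38 and JNK, which reduce survival and later growth, so cells can exclude viability dye at counting and still die overnight. JNK also seems to lower surface CD34. Proteases in the mix, including those contaminating crude collagenase, can also clip CD34 along with receptors needed for attachment and growth.

Count attached cells the next morning, then give an EdU pulse at about 48 to 72 hours.

- Fewer attached cells suggests delayed death or poor adhesion, so shorten the digest or reduce the protease.
- Normal attachment with late EdU uptake suggests recoverable damage, so give them a few more days with fresh FGF2.
- If neither fits, stain for PAX7 and MyoD, since longer digestion and dimmer markers can change which cells land in your gate.

To test clipping, return some cells from the short digest to enzyme for an hour, alongside some in warm medium alone, then stain and plate both. Loss only with enzyme implicates the proteases, whereas loss in both points to time at 37°C.

For the next prep, use the shorter time, ideally about 40 minutes. Halfway through, let the fragments settle, move the released cells into cold medium with serum, wash them and redigest only the remaining pieces. The wash matters because serum doesn't reliably stop collagenase or dispase. Even short digests activate both kinases, so include 10 µM SB202190 (p38) and 2.5 µM SP600125 (JNK) from harvest through sorting, at one-tenth strength in harvest and wash buffers. Brighter CD34 and better growth than in a DMSO-only half would implicate stress signalling.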